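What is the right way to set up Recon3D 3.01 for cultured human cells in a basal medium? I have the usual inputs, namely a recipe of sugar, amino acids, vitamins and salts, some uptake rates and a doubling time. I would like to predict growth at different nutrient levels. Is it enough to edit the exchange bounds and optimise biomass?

No, because exchanges are not the only way in. One default sink acts as a triglyceride source, so your cells would consume something your recipe lacks. Yet turning it off stops growth entirely. The network makes ordinary acyl-CoAs but cannot convert them to the stand-ins Rtotal, Rtotal2 and Rtotal3, which blocks lysophosphatidic acid and the phospholipids downstream.

Start by closing sinks and demands, with uptake confined to your recipe plus oxygen and secretion unchanged. Next, write three reversible reactions in the cytosol. The first takes one molecule each of stearoyl-CoA, palmitoyl-CoA, oleoyl-CoA and octadecadienoyl-CoA and gives four of Rtotal-CoA. The others convert Rtotal-CoA one for one into Rtotal2-CoA and Rtotal3-CoA. Measured proportions are preferable, provided CoA balances.

Probe the donors with temporary demands, as a single unavailable one stalls everything. Watch the octadecadienoyl isomer, since humans cannot make linoleate. Finally, check that phospholipids and biomass form, and that a model denied all uptake generates no ATP or carbon.

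This gets you feasible growth, though it does not establish realistic lipid fluxes. If you switch releases, test for the gap before patching.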